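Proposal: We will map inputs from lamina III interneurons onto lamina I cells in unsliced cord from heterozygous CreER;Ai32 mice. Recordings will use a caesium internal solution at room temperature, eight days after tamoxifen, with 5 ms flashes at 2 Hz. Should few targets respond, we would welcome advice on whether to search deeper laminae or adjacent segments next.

Review: Both fallbacks assume that a newly induced protein is already plentiful enough to work. When it isn't, everything downstream looks silent, wherever one searches.

Eight days is very early for Ai32. In one dorsal horn line, responses at about a week are tiny and subthreshold, probably because opsin is still accumulating. Your map could omit real connections.

I would next try a longer interval, at least three weeks after tamoxifen, and record from the labelled cells themselves. Plot their photocurrent at −70 mV against days since induction, then measure spike probability and jitter from rest at 0.1, 2 and 10 Hz. Waiting may not rescue your chosen rate, as even constitutive Nts-Cre cells often fail at 2 Hz in unsliced cord, although other populations follow 10 Hz in slices. Resume mapping with ten 5 ms pulses at 0.1 Hz once you have seen those pulses evoke spikes.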